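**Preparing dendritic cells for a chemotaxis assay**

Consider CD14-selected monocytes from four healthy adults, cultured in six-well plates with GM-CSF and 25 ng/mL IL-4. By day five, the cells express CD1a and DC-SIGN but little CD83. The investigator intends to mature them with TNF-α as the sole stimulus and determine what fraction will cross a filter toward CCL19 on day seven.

Maturation should begin with thorough removal of IL-4. If TNF-α is simply added to these wells, the remaining IL-4 blunts CCR7 induction and chemotaxis. Dilution is unreliable, as inhibition persists at 1 ng/mL. The cells are therefore pelleted, washed two or three times in abundant unsupplemented RPMI, and given 48 hours in RPMI containing only 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. The evidence base is small, so a parallel well retaining IL-4 should initially be used to gauge each donor's response.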